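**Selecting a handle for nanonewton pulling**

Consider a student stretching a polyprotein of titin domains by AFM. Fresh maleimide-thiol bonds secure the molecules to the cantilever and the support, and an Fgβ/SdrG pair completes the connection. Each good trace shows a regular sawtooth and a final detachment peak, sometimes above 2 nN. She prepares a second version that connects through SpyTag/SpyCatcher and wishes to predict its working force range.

Although covalent pickup sounds stronger, she should plan for a lower ceiling. Reversible binding lets an anchor experience many pulls, which promote hydrolysis of its succinimide ring and strengthen it. A covalently captured molecule is pulled to destruction at once, with its anchors still in the weaker, closed form.

She should therefore retain her cantilevers and use the reversible pair for the highest forces. This account rests on indirect evidence and predicts no particular decrease, so she should measure the difference in a pilot, comparing single-tether detachment distributions at equivalent loading rates.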